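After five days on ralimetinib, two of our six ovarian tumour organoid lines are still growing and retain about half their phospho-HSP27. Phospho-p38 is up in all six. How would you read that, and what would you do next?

Inhibition may be incomplete in those two lines, but other kinases can maintain phospho-HSP27 with p38 blocked, so judge by its direct substrate, MK2. Rising phospho-p38 is expected, since ralimetinib relieves negative feedback without preventing upstream phosphorylation.

Blot leftover day-five lysates for total MK2, looking for loss of the upper, activated band seen with vehicle. Then compare both lines with a sensitive one across 0.03 to 3 µM, measuring growth and blotting phospho-MK2 and phospho-HSP27 against their totals at 2 and 24 hours.

- If MK2 activation disappears only with higher or fresh doses, exposure was inadequate. Refresh daily and standardise organoid size.
- If MK2 activation disappears but phospho-HSP27 persists, don't raise the dose. Suspect another kinase and try adding a PKD inhibitor.
- If MK2 stays inactive and growth continues, those lines probably don't need p38. Check ERK and JNK for compensation.

Confirm with an unrelated inhibitor or MAPK14 knockdown, and correct for untreated growth rates, since division speed skews apparent sensitivity.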